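What happens to a real event that fails to leave the expected trace? In my reading, it gets counted as nothing.

Fisheries analysts end a trip when a boat transmits from port. If its transmitter goes silent on approach, the visit is lost and two voyages become one. Landing receipts can show that it docked after all.

Cell biologists score a mammary progenitor when it grows into a visible organoid. Small clones leave wells looking empty, so populations that make them seem poor in progenitors. Replating exposes the productive cells.

Both rules undercount in one direction, and only separate evidence reveals it.

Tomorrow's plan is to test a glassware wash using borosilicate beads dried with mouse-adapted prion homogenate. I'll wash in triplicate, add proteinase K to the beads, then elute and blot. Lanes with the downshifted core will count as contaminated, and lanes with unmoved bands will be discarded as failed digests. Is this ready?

My discard rule also assumes that every real case leaves the same trace, so any that don't will vanish unexamined. Unmoved bands could be my silent boats or empty-looking wells, and dropping them would flatter the wash.

On steel, resistant prion protein can survive digestion as weaker bands without the 6–8 kDa shift, possibly because adsorption protects it. For glass, that's only a suspicion.

Before starting, I'll run infected and matched uninfected glass beads with and without enzyme, using free homogenates to confirm normal digestion. Uninfected beads should lose a clear signal, and I'll titrate until they do. Whatever then persists on infected beads will count as contamination, including unmoved bands.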